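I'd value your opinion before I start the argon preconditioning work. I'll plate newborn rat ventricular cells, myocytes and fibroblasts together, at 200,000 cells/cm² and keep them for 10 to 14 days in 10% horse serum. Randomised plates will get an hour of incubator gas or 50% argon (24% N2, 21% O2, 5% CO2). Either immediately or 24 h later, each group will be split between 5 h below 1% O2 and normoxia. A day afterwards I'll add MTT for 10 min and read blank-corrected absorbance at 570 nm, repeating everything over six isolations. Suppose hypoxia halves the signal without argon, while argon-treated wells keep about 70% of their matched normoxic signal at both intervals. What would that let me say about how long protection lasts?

Let's draw the four argon and control comparisons, two at each interval, with every hypoxic well divided by its own normoxic partner. We have 50% retained without argon and 70% with it, so argon prevents about two fifths of the loss. What else could produce that gap?

MTT reports reducing activity summed over all living cells, so we might worry that argon stimulates growth during the 24 h wait. But the normoxic partners also received argon and waited equally long. A proportional increase in cell number, or in dye reduction per cell, appears above and below the line and cancels. Comparing against controls at each interval also takes care of the extra day in culture.

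That cancellation could fail if argon changed the mixture, favouring fibroblasts that tolerate hypoxia better than myocytes. Let's give that idea its best chance and make the added cells completely resistant. We need (50 + x)/(100 + x) = 0.7, so x is about 67. Argon would have to raise the normoxic signal by two thirds, which is implausible after one hour's exposure in a dense culture already 10 to 14 days old, and would be obvious in the raw absorbances. The equal benefit with immediate hypoxia also argues against growth.

Then we look at the timeline. Preconditioning can have an early phase that fades and a delayed phase that appears around a day later, so two equal points need not lie on a plateau.

We could therefore say that an hour of argon protects these mixed cultures, as measured by MTT, against hypoxia begun immediately or 24 h later, with similar strength at both times. Protection is present at least a day after exposure, long after the gas has left. To establish whether it is continuous and when it ends, we would add intervals such as 6, 12, 48 and 72 h.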